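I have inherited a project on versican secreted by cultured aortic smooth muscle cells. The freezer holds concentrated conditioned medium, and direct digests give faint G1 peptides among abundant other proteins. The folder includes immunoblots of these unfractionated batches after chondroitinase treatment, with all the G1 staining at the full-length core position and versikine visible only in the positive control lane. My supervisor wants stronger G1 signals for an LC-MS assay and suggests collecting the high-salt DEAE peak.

My first question is whether G1 will travel with the glycosaminoglycans. In heavily proteolysed material, such as aneurysm wall, much of it has been cut loose and elutes early, so the high-salt peak gives poorer G1 signals than the input. These blots show G1 on full-length versican, with no detectable free fragment. That source of loss is absent, and I'll use the column as suggested.

I'll dialyse the medium into pH 7.5 buffer with 150 mM NaCl, save a little input and run the gradient. Versican should emerge around 650–900 mM, and I'll choose the tubes to combine from their 280 nm absorbance and dimethylmethylene blue readings. Then I'll exchange the buffer, deglycosylate and digest with trypsin, treating the input the same way.

At matched peptide loads, the gain should approximate the fraction of versican recovered divided by the fraction of total protein recovered. Retaining intact proteoglycan while discarding most other protein should strengthen G1. After the routine comparison with input, I'll build the assay on the best G1 peptides in the high-salt peak.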